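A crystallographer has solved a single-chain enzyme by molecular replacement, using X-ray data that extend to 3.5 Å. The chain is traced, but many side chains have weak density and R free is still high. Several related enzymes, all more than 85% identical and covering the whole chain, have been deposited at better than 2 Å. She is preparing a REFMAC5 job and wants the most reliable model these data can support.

**1. Riding hydrogens add no parameters. Should she include them?**

No, she should set MAKE HYDROGEN NO. At worse than 3 Å, they usually raise R free in REFMAC5 by about half a percentage point. The cause is unknown and versions may differ, so if clashes tempt her to add them, she should compare paired runs.

**2. Would a small fixed X-ray weight be safer?**

Usually it gives a slightly worse R free, and resolution does not predict the best value. She should keep automatic weighting.

**3. How should she use the related structures?**

She should generate ProSMART restraints from the structurally closest one and run 40 cycles with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2, without jelly-body restraints. She should then refine that output for 20 cycles, replacing the external restraints with jelly-body restraints at sigma 0.01. The first run pulls the model towards the homologue, and the second lets it relax into her data. Applying both together keeps the pull on throughout.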